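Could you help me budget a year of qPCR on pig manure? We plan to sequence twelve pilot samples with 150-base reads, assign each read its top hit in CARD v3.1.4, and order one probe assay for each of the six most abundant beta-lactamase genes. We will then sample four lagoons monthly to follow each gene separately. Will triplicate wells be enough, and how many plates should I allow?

The plate count depends on having six different targets, and your list will come from letting a short fragment choose one name in a catalogue. Wherever a catalogue holds the same sequence at several lengths, fragments from the shared stretch fit all those entries equally. The software still picks a winner, so one thing gets reported as several.

Your release has such entries. OXA-33 and OXA-140 are shortened duplicates of OXA-4, in the OXA-1 family. If your manure carries OXA-4, it could fill two places on the list without appearing under its own name, or be split so thinly that it misses the list. You might buy two assays for one gene, and then mistake their matching trends for co-selection.

Before ordering, align the leading references against their whole families, comparing length as well as identity. I can't say whether your other families contain duplicates, but this will tell you. Merge each wholly contained entry into its full-length allele, keeping all candidates if several contain it, and rank again with each read counted once. Don't substitute OXA-1 because it is the familiar member. Then assemble the pilot samples and design the assays from the complete genes you recover. Triplicate wells are reasonable, so allow 144 wells per confirmed target, or about two 96-well plates with standards and blanks.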